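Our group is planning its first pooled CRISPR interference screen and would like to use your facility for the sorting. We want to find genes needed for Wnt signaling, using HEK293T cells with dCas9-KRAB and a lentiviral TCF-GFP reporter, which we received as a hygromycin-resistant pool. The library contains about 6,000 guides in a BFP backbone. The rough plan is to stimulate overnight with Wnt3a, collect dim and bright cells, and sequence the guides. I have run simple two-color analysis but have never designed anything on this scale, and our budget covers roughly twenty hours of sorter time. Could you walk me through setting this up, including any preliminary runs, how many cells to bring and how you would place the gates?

I'd spend five hours on preparation and twelve on three replicate sorts, keeping three spare.

1. Titrate Wnt3a overnight. If the response is patchy, sort GFP-low unstimulated cells, then bright responders, and expand.
2. Confirm that a CTNNB1 guide suppresses GFP relative to nontargeting guides. If not, reselect for dCas9-KRAB.
3. Transduce 12 million cells per replicate to about 30% BFP-positive, drug-select if possible, and maintain at least 3 million positives (500 per guide). Stimulate around day seven.
4. Bring 40 million selected cells (triple if unselected), strained, plus unstimulated and single-color controls. At 5,000 per second, 40 million takes just over two hours, so budget only two replicates if unselected.
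5. Gate live BFP-positive singlets and collect the bottom and top 20% for GFP, about 3 million each. Freeze unsorted cells too, and amplify all the sorted DNA to preserve coverage.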